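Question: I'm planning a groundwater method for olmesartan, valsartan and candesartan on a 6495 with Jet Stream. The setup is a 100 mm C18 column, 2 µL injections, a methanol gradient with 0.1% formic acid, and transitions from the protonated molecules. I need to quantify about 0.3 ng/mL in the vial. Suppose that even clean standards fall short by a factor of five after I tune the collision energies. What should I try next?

Best answer: Look at the setting that was picked because it sounds chemically obvious. It is natural to supply acid when you want a protonated ion, but solution acidity is an unreliable guide to what leaves an electrospray. Each class of analyte has its own response to an additive, and tuning the collision cell can't recover ions that never formed.

With clean standards falling short, I'd examine the formic acid before deciding that you need a bigger extraction or a better instrument. People often skip this because they expect another additive to give two- or threefold at best, which wouldn't close your gap.

For sartans on a Jet Stream, that expectation is too low. Most give around ten times the [M+H]+ signal when 1 mM ammonium fluoride replaces 0.1% formic acid. Nobody has established why, and it is no general rule, since phenoxy herbicides and perfluorinated acids in negative mode change by a mere 20–40%. Treat tenfold as a planning figure with limited support, which some of your three may miss.

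Run replicates of a 5 ng/mL standard in formic acid, flush well, and repeat in fluoride with the retention windows opened up. Take the ratio of mean areas for each drug. Then dilute until the weaker transition reaches a signal-to-noise ratio of 10. With fluoride and an optimized method, 0.1–0.3 ng/mL is a realistic aim.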